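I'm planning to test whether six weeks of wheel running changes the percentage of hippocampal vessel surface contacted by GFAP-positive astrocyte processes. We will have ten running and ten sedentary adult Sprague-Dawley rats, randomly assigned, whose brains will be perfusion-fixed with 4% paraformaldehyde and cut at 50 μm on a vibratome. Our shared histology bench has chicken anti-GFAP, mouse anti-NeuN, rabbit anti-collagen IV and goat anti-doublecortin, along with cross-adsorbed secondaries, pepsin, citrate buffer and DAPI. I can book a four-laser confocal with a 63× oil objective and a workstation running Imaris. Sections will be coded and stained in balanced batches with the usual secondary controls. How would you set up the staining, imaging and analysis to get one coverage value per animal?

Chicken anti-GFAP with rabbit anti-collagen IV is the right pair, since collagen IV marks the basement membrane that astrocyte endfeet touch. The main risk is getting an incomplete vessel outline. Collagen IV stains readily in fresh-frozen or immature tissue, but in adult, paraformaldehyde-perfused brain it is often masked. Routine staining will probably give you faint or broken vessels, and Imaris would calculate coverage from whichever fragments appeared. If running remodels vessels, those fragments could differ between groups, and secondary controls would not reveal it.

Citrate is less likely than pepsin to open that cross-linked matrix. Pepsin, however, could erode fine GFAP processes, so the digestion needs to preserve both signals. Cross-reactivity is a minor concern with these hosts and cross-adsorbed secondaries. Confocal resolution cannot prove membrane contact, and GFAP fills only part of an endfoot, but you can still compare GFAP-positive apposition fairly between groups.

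Even after retrieval, the collagen channel cannot show what it has missed, so that pair needs an outside reference. Are the unseen segments like the visible ones? Only work with the tissue could answer that, and the limited observations available suggest they are not. Rat vessels most densely wrapped in GFAP often remain collagen-negative despite pepsin. Omitting them would lower coverage, and the error need not cancel between runners and controls.

Buy an endothelial antibody suited to fixed rat brain and let it define the vessels. On spare sections from each group, confirm that it runs unbroken through GFAP sleeves where collagen fades, and keep pepsin only if both it and GFAP tolerate digestion. Then stain six evenly spaced sections per rat and take systematic 63× stacks at matched depths. Build the Imaris vessel surface from the endothelial signal, without patching it from GFAP. Using one contact distance throughout, divide each rat's total GFAP-apposed area by its total vessel area and multiply by 100.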